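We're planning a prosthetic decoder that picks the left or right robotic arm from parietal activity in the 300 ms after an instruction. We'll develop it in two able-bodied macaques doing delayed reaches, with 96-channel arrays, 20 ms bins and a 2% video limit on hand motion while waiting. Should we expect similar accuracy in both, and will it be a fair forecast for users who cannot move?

You are letting "moved less than a set amount" stand for "did not move". A classifier exploits any dependable difference between classes, including the consequences of actions too slight to be rejected. If one macaque nudges the instructed hand, your decoder may learn the accompanying command or sensory feedback. A paralysed user might supply no such feedback, so the forecast would be optimistic.

I would therefore be unsurprised by good early accuracy in one monkey and very little in the other. I can't tell you whether yours will split that way, and movement is only a suggested explanation for such differences.

Before quoting a figure, allow that trials passing a 2% limit can contain hand-specific motion, which may create just the short-lived tuning your window captures. Record luminance and centroid traces for each hand against a pre-cue reference. Give those alone to a cross-validated linear discriminant, one monkey at a time, on accepted trials, and compare cue and delay accuracy with shuffled labels. Then check whether early neural tuning exists in an animal whose motion gives nothing away, and use that animal for your estimate. If both betray the instruction, describe both scores as possibly assisted by movement.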